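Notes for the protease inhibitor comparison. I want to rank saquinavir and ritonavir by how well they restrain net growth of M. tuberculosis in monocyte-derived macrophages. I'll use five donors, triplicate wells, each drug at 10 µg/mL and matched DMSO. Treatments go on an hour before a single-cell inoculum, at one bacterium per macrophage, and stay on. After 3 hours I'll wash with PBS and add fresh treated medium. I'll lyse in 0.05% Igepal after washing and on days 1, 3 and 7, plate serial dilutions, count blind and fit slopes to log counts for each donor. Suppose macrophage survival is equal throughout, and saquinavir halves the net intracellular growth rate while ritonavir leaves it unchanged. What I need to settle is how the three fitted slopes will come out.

A bacillus in this experiment meets a macrophage that has already spent an hour in drug or DMSO. Over the next three hours it is either engulfed or left outside and mostly washed away. Pretreatment could change its chance of being engulfed, but the post-wash lysate records that starting load. Even a twofold uptake difference would shift the log10 counts by 0.3 at every time point, changing the intercept while leaving the slope alone. To alter the slope, uptake would have to differ enough to change the conditions inside each cell, which is unlikely at one bacterium per macrophage.

Once inside, the bacillus experiences only a few minutes of PBS before treated medium returns, a negligible pause for an organism that divides roughly once every day or two. It may adapt slowly at first, or meet crowding by day 7. A shared lag would flatten all three fits while roughly preserving their ratio. A plateau in the faster-growing wells would narrow the gap, but the low inoculum and equal macrophage survival make a severe plateau unlikely, and the intermediate counts would reveal it.

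At harvest, dilute Igepal dissolves the host membranes while the bacillus's waxy envelope protects it. Any accompanying drug is diluted by lysis, serial dilution and diffusion into the agar, so carryover is unlikely to suppress colonies. The bacillus needs only to remain culturable, and the count then reflects the population present at lysis.

The DMSO and ritonavir slopes should therefore be positive and approximately equal, with the saquinavir slope positive and about half as steep. As a rough illustration, a control slope of 0.20 log10 CFU per day would give 0.20 for ritonavir and 0.10 for saquinavir. Fitting a separate intercept for each donor and treatment will rank saquinavir as the better restraint on net growth.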